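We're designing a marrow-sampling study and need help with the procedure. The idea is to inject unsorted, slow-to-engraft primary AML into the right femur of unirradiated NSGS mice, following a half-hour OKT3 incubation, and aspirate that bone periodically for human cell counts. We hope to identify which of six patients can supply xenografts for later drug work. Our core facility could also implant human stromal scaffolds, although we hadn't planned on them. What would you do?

Take the scaffolds and replace the femoral injection with an intravenous one. Ordinary mouse bone is one of the sites where OKT3-treated T cells escape control in NSGS hosts. Expect expansion from around half of weak AML samples, with rising human counts that can mislead you and graft-versus-host disease that can end the study. The mechanism is unsettled, but the expansion doesn't occur after intravenous dosing.

1. Implant stromal scaffolds containing 2.5 µg BMP-2 and allow 6–8 weeks. At four weeks there is little or no marrow to colonize.
2. Count the thawed leukocytes and add 1 µg OKT3 per million. Incubate for 15–30 minutes and do not wash.
3. Put 0.4–1.0 million cells into each mouse's tail vein. No irradiation is needed.
4. Record weights and sample blood every 2–4 weeks. Define T-cell expansion as at least 1% human CD45+CD3+ cells. Define AML engraftment independently, as at least 1% human CD45+ cells expressing CD33, CD34 or CD14.
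5. Collect tissues at 24 weeks, or earlier if humane endpoints are reached. Run ossicles and mouse marrow as separate samples. Faint grafts are concentrated in ossicles, so a negative bleed or femoral aspirate can miss them.
6. Check the route in your own animals, because laboratories get different results. Divide one treated preparation from a T-cell-rich poor engrafter between femur and vein, with 3–5 mice per route, and compare CD3 over time and final engraftment. One donor without expansion doesn't vouch for the other five.

Should a later experiment require the femur, try physical T-cell depletion or blast purification first, in a pilot with CD3 monitoring. OKT3 at 5.83 µg per million cells can also work in bone. Whether local delivery gives better grafts once T cells are gone is unproven. For this screen, transplant all six patients intravenously and budget for about three usable models.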